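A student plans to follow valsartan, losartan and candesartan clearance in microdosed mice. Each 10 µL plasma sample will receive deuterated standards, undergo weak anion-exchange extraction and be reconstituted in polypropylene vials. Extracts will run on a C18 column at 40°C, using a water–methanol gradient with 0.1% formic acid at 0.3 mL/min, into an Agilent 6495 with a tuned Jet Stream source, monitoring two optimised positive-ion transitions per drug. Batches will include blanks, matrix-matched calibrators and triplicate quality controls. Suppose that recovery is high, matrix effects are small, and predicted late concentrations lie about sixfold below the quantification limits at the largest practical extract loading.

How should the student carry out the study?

The detector counts ions, so we need to ask where drug in the plasma fails to become signal. As things stand, a late sample containing the predicted amount could look much like one containing nothing. We would lose the terminal phase and risk a biased clearance estimate.

Better extraction offers little because recovery is high, and further cleanup offers little because matrix effects are small. Loading, source settings and transitions are already at their practical limits. Unlabelled drug in the deuterated standards, or carryover, could raise the floor, but the blanks and calibrators should expose that. Much larger blood samples would compromise serial sampling, while a higher dose could defeat the purpose of microdosing.

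That leaves ionisation. A small matrix effect tells us only that extract and clean standard respond alike in this mobile phase, and both could be ionising poorly. A narrower column at lower flow is tempting, but the heated Jet Stream source tends to respond more to the mass arriving per second than to concentration, so we cannot count on the usual gain.

The additive is still untested. Formic acid is conventional, but acidity in solution does not guarantee efficient production of protonated ions, and any drug leaving as sodium adducts is invisible to our transitions. Dilute ammonium fluoride can reduce those adducts and improve response, sometimes severalfold, even in positive mode. It will also raise the pH and shift the retention of these acidic drugs.

I would therefore replace the formic acid with roughly 0.2 to 0.5 mM ammonium fluoride, flushing out the acid first to limit hydrogen fluoride formation. Then, before dosing any mice, I would confirm accuracy and precision in plasma spiked at and just below the predicted late concentrations. I am moderately confident of a gain, but unsure that it will reach sixfold for all three drugs, so terminal clearance measurements should proceed only for those that pass.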